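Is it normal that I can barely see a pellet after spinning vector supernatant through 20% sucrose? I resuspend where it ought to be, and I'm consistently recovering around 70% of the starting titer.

Yes, that's normal, and a consistent 70% recovery of titer is good. The particles have very little mass, and the sucrose holds back much of the protein and light debris that make pellets visible. A clean pellet is often just a faint, glassy film, so I'd keep your spin as it is.

To make it easier to locate, mark the outward side of the tube if you use a fixed-angle rotor. In a swinging bucket, it will be at the center of the bottom. Drain the tube promptly, add cold buffer, and leave it on ice for 30 to 60 minutes before pipetting gently without making bubbles.

I wouldn't chase the remaining 30%, since some handling loss is expected and harder spins can cost infectivity. If you need a stronger stock, start with more supernatant or resuspend in less buffer, then freeze single-use aliquots at −80°C.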